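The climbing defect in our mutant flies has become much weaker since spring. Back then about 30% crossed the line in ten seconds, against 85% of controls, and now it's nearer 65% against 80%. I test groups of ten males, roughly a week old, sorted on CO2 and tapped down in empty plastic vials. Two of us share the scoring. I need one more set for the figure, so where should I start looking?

Start with the mutant stock. Your controls have barely moved while the mutants have improved a lot, so my first suspicion is that the line has accumulated modifiers or is losing the mutation. I'd check these in order:

- The genotype may have changed through contamination or a misread balancer. Genotype 10 to 20 males individually, including good climbers, and re-isolate the line or recover a backup if they are mixed.
- The background may have adapted, since healthier flies outbreed the rest in a homozygous stock. If the allele is intact, test a separately kept copy, or cross to a deficiency or independent allele, using mutant mothers if it is X-linked. A restored defect points to modifiers. Backcrossing to your control for five or six generations is the lasting fix, followed by keeping the allele balanced.
- Age or rearing may have shifted. A progressive defect can look quite different at five and nine days, so collect within a 24-hour window and match spring's temperature, food and density. An older cohort will show whether onset is simply later.
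- Recovery from CO2 may differ. Mutants can be more sensitive, so shorter recovery in spring could have exaggerated the defect. Compare your spring handling with 48 hours of recovery or sorting without gas.
- Scoring is unlikely to explain 35 percentage points, but you can settle that by both scoring the same videos blind.

This week, do the genotyping, go through your spring notes and set up the crosses, which will give week-old flies in about three weeks. For the figure, aim for ten coded vials per genotype from several independent cultures. Test at a fixed time of day after 15 minutes of acclimation, film three trials a minute apart, and treat each vial's mean as one replicate.

Show the batches separately, including the weaker ones. If verified, well-rested flies in a clean background still reach 65%, the smaller defect is the one to report.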